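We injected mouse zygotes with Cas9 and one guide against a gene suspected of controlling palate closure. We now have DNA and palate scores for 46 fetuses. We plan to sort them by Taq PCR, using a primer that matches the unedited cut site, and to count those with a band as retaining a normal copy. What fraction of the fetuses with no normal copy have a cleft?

That fraction depends on sorting correctly, so consider how a band arises. Cas9 repair often changes just a few bases. At 1.5 mM MgCl₂, Taq can extend the resulting mismatched primer. The product carries the primer's sequence, so subsequent copies match perfectly. Biallelic mutants can therefore give bands and drop out of your denominator.

You must suppress that first extension, which hotter annealing and lower magnesium can each do. Labs disagree on whether heat suffices, so check both on sequenced mutants.

1. Amplify 400–500 bp around the cut normally. Missing products are uninterpretable.
2. Since Taq is most selective at the 3′ end, end a 20-base inner protospacer primer just before the PAM or on its first base. Place its partner 150–200 bp downstream.
3. Run an annealing gradient in ordinary mix on wild type and mutants, including one-base indels. Include Tm +4 °C. Heat can suffice at 16–30 cycles.
4. Alongside, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in magnesium-free buffer, with 0.2–0.5 U Taq and 0.5–1 ng first product per 25 µl. Fix dNTPs at 200 µM, because they bind magnesium. Run 40–45 cycles, annealing near or above Tm.
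5. Work just above the concentration where wild type disappears, requiring three positive repeats and blank mutants. Expect a narrow window around 0.8–1.0 mM.
6. Dilute wild type into mutant template to check sensitivity. About 1% can be detectable, so mosaics should score positive.
7. Run the fetuses under standard and selective conditions beside wild-type controls. Sequence those with a first product but no selective band, since in-frame indels may preserve function.

Then divide the number of confirmed biallelic mutants with clefts by the number of all confirmed biallelic mutants, reporting in-frame cases separately. Indels outside the five bases before the PAM may still escape this screen.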